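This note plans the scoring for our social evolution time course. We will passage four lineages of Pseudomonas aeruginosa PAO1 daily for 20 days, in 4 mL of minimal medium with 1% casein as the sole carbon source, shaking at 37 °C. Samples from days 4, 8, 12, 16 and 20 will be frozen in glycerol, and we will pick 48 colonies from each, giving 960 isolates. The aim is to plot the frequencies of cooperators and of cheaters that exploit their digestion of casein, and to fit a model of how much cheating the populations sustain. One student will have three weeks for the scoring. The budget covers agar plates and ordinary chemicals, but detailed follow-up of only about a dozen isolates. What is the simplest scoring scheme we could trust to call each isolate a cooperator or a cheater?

The obvious scheme is to patch isolates on skim-milk agar and call those with halos cooperators. It is cheap, and the expected cheaters, lasR mutants, usually clear milk poorly. The question is whether that link survives 20 days of evolution.

A halo reports proteolysis around a dense colony supplied with other nutrients. Cooperation here means releasing enough protease to grow after dilution into shaken casein medium. Residual proteases, or partial recovery of secretion through the Rhl system, could give a halo to an isolate that still depends on its neighbours in liquid. If such variants spread late, the plates would suggest a false plateau or decline in cheating, distorting the very quantity being modelled.

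Adding adenosine plates would help identify loss of LasR function, but would not establish whether those mutants digest casein. A dozen follow-ups could expose the ambiguity without resolving it for hundreds of isolates.

Growth alone in the passage medium tests the relevant ability directly and needs only ordinary chemicals. The load is 960 ÷ 12 = 80 small cultures per day over twelve working days, leaving a little time for repeats. Failure could also reflect auxotrophy or another defect, so exploitation still needs checking.

The recommended score is therefore growth in casein monoculture. Colonies should be picked at random from nonselective agar, precultured, washed to remove carried-over protease and nutrients, and inoculated at the usual passage density alongside ancestral and lasR controls. After one passage interval, isolates that digest the casein and grow count as cooperators, and those that fail count as presumptive cheaters, with intermediates recorded separately. The dozen follow-ups should test whether representative failures and intermediates increase in frequency when mixed with the ancestor.

Most clear failures are likely to be true cheaters. Confidence is good for the two extremes and lower for late, intermediate isolates.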